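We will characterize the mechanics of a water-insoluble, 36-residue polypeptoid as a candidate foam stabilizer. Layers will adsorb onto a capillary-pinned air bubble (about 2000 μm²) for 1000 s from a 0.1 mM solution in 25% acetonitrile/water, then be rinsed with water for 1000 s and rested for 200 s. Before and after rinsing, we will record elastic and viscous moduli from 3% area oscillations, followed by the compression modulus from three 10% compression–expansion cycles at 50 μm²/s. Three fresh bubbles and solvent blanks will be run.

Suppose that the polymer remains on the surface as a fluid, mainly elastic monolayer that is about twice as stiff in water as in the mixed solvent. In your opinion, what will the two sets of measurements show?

Both methods measure the change in surface tension per fractional change in area. A 10% compression removes about 200 μm² in 4 s, and a mainly elastic layer relaxes little, so differences in deformation rate should have little effect on the comparison.

Could the larger compressions permanently restructure the layer and bias later readings? That would require collapse, loss of polymer or packing that locks in. However, a 10% compression raises surface density by only about 11% for a few seconds, and a fluid layer that retains its polymer recovers its packing on expansion. Lasting change is therefore unlikely, and the three successive cycles would reveal it as drift.

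I expect the oscillations to give an elastic modulus well above the viscous modulus in both solvents, with negligible moduli in the blanks. The compression cycles should nearly overlap, with little hysteresis, and give a modulus close to the corresponding oscillatory elastic value. Both measures of stiffness should roughly double after rinsing.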